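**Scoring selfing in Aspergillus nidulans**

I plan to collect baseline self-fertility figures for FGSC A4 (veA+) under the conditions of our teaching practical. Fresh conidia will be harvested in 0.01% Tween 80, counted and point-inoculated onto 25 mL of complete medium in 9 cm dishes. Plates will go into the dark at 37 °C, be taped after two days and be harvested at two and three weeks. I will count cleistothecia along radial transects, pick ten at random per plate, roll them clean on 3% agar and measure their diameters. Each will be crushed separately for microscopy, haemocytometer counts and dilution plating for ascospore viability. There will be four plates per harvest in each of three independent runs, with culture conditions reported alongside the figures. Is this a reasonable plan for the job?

Following a conidium from the harvest tube onward, I first ask whether anything would steer it away from sexual development. Brief exposure to dilute Tween should be harmless, and complete medium at 37 °C supports rapid growth. FGSC A4 is homothallic, so it needs no partner, and its intact veA allows darkness to favour cleistothecia. By the time the plate is taped, the colony is developmentally competent, and restricted gas exchange pushes it further towards fruiting. A short spell of light during taping is unlikely to outweigh weeks of darkness.

The long, warm incubation makes me consider drying and suffocation. However, 25 mL is a reasonable depth of agar, and tape slows water loss without usually making a dish airtight. Hyphae at the centre will be several days older than those at the edge and will have experienced sealing at a different stage. Radial transects capture that gradient, and point inoculation is part of the practical you want to describe.

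Will the ascospores be ready when collected? Cleistothecia generally mature in roughly one to two weeks, so both harvests should contain ripe material, with the later one allowing younger regions to catch up. Mature ascospores wait in a durable, dormant state, and I would not expect an extra week to cost much viability.

During picking, the spores remain protected inside the fruiting body wall. Conidia and Hülle cells stuck to the outside could inflate colony counts, but rolling on 3% agar removes most of them and also exposes the true diameter. After crushing, red ascospores can be distinguished from stray conidia, and microscopy will reveal barren bodies or unbroken asci. With only one strain present, there is no outcrossing to confuse with selfing.

I would go ahead as planned. I am fairly confident that the risk of misleading figures is low, because the conditions favour selfing, the harvests allow time for maturation, and you are reporting the results as a baseline for these particular culture conditions.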